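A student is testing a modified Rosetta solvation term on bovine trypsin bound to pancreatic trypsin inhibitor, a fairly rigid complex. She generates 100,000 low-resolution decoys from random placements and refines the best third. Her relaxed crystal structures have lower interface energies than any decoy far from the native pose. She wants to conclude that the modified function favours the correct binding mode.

**Why is her conclusion premature?**

The native was placed in its funnel, but competitors needed a lucky start. Deeper false funnels may remain unvisited.

**Would extra refinement or comparing halves of the run help?**

Neither can exclude a basin that was never reached.

**What should she do?**

She should run low-resolution replica exchange, so poses repeatedly unbind and rebind, then refine all but the hottest level and badly clashing poses. The function passes provisionally only if independent runs agree and the identically refined native remains clearly lowest.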